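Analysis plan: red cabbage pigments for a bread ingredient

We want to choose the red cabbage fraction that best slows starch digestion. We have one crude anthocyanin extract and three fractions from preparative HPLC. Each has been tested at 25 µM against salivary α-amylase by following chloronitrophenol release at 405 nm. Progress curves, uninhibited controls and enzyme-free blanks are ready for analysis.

No fraction will be ranked as inactive until its rate has been measured without light. Black carrot preparations, even after HPLC, can inflate apparent product release enough to conceal inhibition, and enzyme-free blanks do not correct this. Results vary between labs, and cabbage may be unaffected, so we will check our own material.

We will use single-injection isothermal titration calorimetry at 37 °C. The cell will hold 1 mM substrate, alone or with 100 µM anthocyanin. After injecting enzyme to about 5 nM, we will record baseline-corrected power P(t) until it returns to baseline. Integration gives cumulative heat Q(t) and total heat Qtot, which should resemble the control's.

For starting substrate concentration S0, we will plot v = S0 × P(t)/Qtot against S = S0 × (1 − Q(t)/Qtot). Lower initial power and a longer reaction will indicate inhibition. Commercial cyanidin-3-glucoside at equal concentration will be the reference.

We will repeat at 25 µM to distinguish interference from a dose effect. If only calorimetry detects inhibition there, it will determine the ranking.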